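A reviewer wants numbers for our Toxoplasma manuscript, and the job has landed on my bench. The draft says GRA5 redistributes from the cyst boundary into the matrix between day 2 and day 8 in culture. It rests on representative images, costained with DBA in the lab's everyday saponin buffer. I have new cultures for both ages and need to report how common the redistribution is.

Counting more cysts stained the old way would only make a possible artifact more precise. Mature cysts can lose GRA5 to saponin that young cysts tolerate, so our matched buffers never guaranteed a fair comparison.

The deciding sample is a fixed day-8 coverslip given 0.01% saponin for just 10 minutes, then washed, blocked and labeled with no detergent anywhere. If its boundaries stay positive while those in continuous 0.01% saponin go blank, we were probably describing extraction, and I must tell my coauthors.

Can I simply switch everything to the short treatment? No, because DBA would miss the day-2 wall. Both ages get both treatments, plus a coverslip kept in 0.2% Triton X-100 to show what stripping looks like. I will locate cysts in transmitted light and check a bradyzoite marker so that DBA-negative ones still count.

The reviewer gets six fractions, each being boundary-positive cysts divided by cysts imaged. I won't claim the pulsed matrix lacks GRA5, since antibody may not reach it. Nor will I blame cholesterol, which remains an unmeasured explanation.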